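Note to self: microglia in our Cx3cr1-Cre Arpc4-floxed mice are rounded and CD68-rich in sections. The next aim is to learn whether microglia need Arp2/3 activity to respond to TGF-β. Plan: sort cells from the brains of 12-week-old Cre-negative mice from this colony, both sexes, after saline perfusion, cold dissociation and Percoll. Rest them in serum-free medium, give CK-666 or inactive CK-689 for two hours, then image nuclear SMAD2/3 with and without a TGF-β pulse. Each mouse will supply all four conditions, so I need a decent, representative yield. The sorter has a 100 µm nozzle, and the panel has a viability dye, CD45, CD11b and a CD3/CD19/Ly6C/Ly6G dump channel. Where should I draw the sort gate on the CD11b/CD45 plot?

The rounded, CD68-rich cells are in the Cre-positive animals, but the brains going into this sort are from Cre-negative mice at 12 weeks. The familiar CD11b-positive, CD45-low gate relies on microglia being in a healthy, resting state. Activated cells can raise CD45 and drift toward the macrophages, so that gate could lose the interesting cells in your knockouts. Your donors should have working Arpc4, however, and nothing described gives their microglia a reason to shift.

Could the colony background still matter? A floxed allele without Cre should behave normally, and if the driver is a knock-in, Cre-negative mice also retain both Cx3cr1 copies. Unnoticed germline recombination could leave a deleted allele, but that possibility alone is too weak a reason to expect activated microglia.

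CK-666 and TGF-β arrive after sorting, so neither can move cells on this plot. Cold dissociation limits activation during preparation, and the mice are too young for much age-related rise in CD45. Any sex difference should fit within the main cloud, and each mouse serves as its own control.

That leaves contamination and yield. Perfusion and the dump channel remove most lymphocytes, neutrophils and inflammatory monocytes, but border-associated macrophages can pass through as dump-negative. They generally sit higher in CD45, so extending the gate upward would gain few microglia while adding cells that may respond differently to TGF-β. Trimming tightly around the densest center would waste good cells that you need for four conditions. The 100 µm nozzle is suitable and has no bearing on the boundary.

Draw the conventional gate around the whole CD11b-positive, CD45-low-to-intermediate population, after selecting live, dump-negative singlets. Include its natural shoulders, and put the upper edge in the dip below the CD45-high cells. As each mouse's sample starts running, check that its main cloud sits fully inside the boundary. I am confident this will give you representative microglia, with only a small amount of macrophage overlap to be expected.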